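Can a method remove the very thing it is meant to find? Paired pipettes in rat hippocampal slices can miss many neuronal connections, possibly because nucleotides leaking from their tips silence synapses before recording starts. Searching more pairs with the same solution only repeats the loss.

Someone seeking normally shaped HeLa cells with SiR-actin faces a similar difficulty. The stain can produce blebs, probably through tight binding to filaments, and verapamil added to brighten it can make them worse. Both tools act on a living specimen, so the search changes what is there.

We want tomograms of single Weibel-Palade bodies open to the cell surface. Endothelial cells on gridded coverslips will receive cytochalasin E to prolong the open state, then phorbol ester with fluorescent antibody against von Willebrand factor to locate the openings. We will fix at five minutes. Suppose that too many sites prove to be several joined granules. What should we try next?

The locating reagent reaches its target while the structures are still forming, which gives it the chance to alter them. It corresponds to the pipette solution or the stain, while cytochalasin is the helpful additive that makes matters worse. Together they would deplete the single granules we want. We might then blame the long open time and abandon a useful drug.

Remaining open is not sufficient, however. With cytochalasin alone, fused granules can last beyond 300 seconds while neighbouring sites stay separate. It is the addition of antibody that takes cumulative fusion, in which granules join already-fused ones, from about 10% to roughly half. Retained cargo probably stalls clathrin-mediated membrane retrieval.

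Therefore keep the cytochalasin and withhold the antibody until after fixation. Label without permeabilisation, using 10 nm gold to identify openings in the electron microscope. Check serial sections for granule contacts before collecting tomograms, expecting roughly nine in ten fused granules to be single.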